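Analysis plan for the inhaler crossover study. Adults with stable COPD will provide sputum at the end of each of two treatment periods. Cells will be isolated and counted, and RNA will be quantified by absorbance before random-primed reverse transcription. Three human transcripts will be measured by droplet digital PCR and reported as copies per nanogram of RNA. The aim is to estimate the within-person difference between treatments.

Most people would first try a shredder and a DNA-removal column, trusting human-specific probes to handle the rest. However, sputum bacteria probably survive lysis, and their DNA can persist and inflate the nanograms in our denominator. A shift in bacterial load could then resemble a treatment effect. Repeated DNase digestion would damage the transcripts.

We will therefore vortex about one million cells for 5 minutes in 350–600 µL of Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant will go through the RNeasy Plus Mini gDNA eliminator, and RNA will be purified from the flow-through without DNase.

Because supporting evidence is limited, split pilot samples will be extracted with and without beads. Clearance will mean no band in universal bacterial PCR on RNA without reverse transcription, alongside a clean no-template control.

Bacterial RNA will still contribute to absorbance, so the primary within-person comparison will use ratios to validated human reference transcripts, with copies per nanogram secondary.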